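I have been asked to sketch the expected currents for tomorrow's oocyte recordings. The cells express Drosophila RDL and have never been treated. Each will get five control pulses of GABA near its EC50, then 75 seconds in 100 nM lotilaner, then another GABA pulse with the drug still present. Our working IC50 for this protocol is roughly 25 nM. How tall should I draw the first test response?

Could this peak exceed control? That happens when lotilaner and low GABA arrive together on unexposed fly receptors. The first peak then reaches about 130%, and only later ones fall to about 70%, whereas fipronil inhibits immediately.

But these cells spend 75 seconds in drug before the test pulse. Block will already have developed, and our IC50 describes that very protocol, so the ordinary inhibition curve applies. Assuming a Hill slope of one, the remaining fraction is 1/(1 + 100/25). I will draw the peak at roughly a fifth of control.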